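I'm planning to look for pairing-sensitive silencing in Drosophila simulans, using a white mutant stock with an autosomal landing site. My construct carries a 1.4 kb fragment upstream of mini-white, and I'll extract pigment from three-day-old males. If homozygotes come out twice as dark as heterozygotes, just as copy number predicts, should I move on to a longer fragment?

Your definition of a negative result rests on a proportion that you haven't measured. When an analysis holds an uncertain number still, the quantity being estimated has to move to accommodate it.

Pollutant uptake by plastics shows how. Forcing a simple uptake curve through zero ignores a quick initial burst, so the fitted rate rises to cover the omission, even though the curve looks convincing.

Your fixed number is the twofold rise, and your estimate is the shortfall from it. Should the reporter naturally rise sixfold, a line that only doubles has threefold silencing, which you would record as none. You would be replacing a fragment that works.

In D. melanogaster, mini-white by itself gives far more than double the pigment in homozygotes at some landing sites. Nobody knows why, and for simulans this is only a suspicion, but one control will settle it. Before cloning anything longer, put the reporter without your fragment into the same site. Extract heterozygotes and homozygotes of both lines, using 30 to 50 heads from males of the same age. Then divide your test heterozygote/homozygote ratio by the control ratio, and keep the present fragment if the result is clearly above 1.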